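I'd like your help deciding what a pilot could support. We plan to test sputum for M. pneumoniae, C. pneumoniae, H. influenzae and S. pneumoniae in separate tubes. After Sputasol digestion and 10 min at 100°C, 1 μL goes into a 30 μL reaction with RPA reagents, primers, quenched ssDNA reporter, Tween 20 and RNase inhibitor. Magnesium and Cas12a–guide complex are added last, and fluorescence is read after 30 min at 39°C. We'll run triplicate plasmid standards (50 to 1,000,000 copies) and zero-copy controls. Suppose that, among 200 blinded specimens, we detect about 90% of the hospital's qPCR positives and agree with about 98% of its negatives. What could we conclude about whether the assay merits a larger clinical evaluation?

The detail that stands out is that boiled sputum digest enters the reaction unpurified, while the standards are clean plasmid. Mucins, host DNA and salts could slow RPA or Cas12a and hide weak positives. However, 1 μL in 30 μL is a thirtyfold dilution, and RPA tolerates crude material fairly well. More decisively, your 90% would come from real sputum prepared in exactly this way. Any losses to inhibition are already counted among the 10% missed, so they cannot overturn that result. The plasmid detection limit should simply be reported as applying to clean template.

You could conclude that the assay merits a larger clinical evaluation. About 90% positive and 98% negative agreement with qPCR, in blinded specimens, is encouraging for a 30-minute reaction that needs no extraction.

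Report those figures for each organism, with counts and confidence intervals, because precision depends on how many positives you have. For example, 90 of 100 gives a 95% interval of roughly 83–94%, whereas 18 of 20 gives roughly 70–97%. Use those counts to size the next study, particularly for C. pneumoniae, which will probably be scarce. The hospital's Ct values will also tell you whether the misses cluster at low loads, as expected with so small an input.

With those results, I would fix the protocol and fluorescence cutoffs and proceed to a prospective study of consecutive patients.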